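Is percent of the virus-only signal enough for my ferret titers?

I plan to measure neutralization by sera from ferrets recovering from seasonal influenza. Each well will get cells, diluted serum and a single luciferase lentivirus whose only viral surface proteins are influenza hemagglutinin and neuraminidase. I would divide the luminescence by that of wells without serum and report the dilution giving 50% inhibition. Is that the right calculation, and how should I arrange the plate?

Yes, that calculation suits your assay.

Normalization becomes a concern with ferret sera when the denominator comes from a second virus coated with VSV-G. Sera from influenza-infected ferrets reportedly reduce infection by VSV-G lentivirus, and a denominator that shrinks as serum rises makes neutralization look weaker than it is. People using such a standard need to confirm that their sera leave it alone, and with ferrets they would try the RdPro envelope first.

Your wells contain one reporter, with influenza proteins on its surface. Your denominator is that same reporter in wells that receive no ferret serum, so the samples have no way of lowering it. You can follow the ordinary procedure.

1. Prepare all sera identically, using your usual receptor-destroying enzyme and heat treatment.
2. Make duplicate serial dilutions, covering enough range to see both strong inhibition and a return to full signal. Include preinfection serum, if you have it, to show any baseline inhibition.
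3. Put virus-plus-cell wells and cell-only wells on every plate. These define full infection and background.
4. Mix a constant amount of reporter with each dilution, choosing an input within the linear range of your readout. Incubate, add to cells and read luminescence on your normal schedule.
5. Calculate fraction infectivity as (sample signal − mean background) / (mean no-serum signal − mean background), using controls from the same plate.
6. Fit that fraction against log dilution, and report the reciprocal dilution at which the curve crosses 0.5. If it never crosses, report the titer as above or below the tested range.

There is no need to add a control virus or obtain another envelope. Run the plates as you proposed and normalize to the no-serum wells.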